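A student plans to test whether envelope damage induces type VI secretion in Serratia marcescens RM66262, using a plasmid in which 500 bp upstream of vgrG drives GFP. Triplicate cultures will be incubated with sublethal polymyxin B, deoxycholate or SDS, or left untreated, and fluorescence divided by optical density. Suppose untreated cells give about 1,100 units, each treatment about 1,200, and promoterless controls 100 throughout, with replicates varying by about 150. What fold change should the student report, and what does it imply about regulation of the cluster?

The promoterless background should be subtracted first, leaving 1,000 units for untreated cells and 1,100 for each treatment. The ratio is 1.1, and the 100-unit difference is smaller than the replicate variation of about 150. The basal signal is well above background, so the reporter is working.

Doses chosen to avoid killing might have stressed the envelope too little, particularly as Serratia is intrinsically resistant to polymyxin B. However, envelope stress responses normally operate below lethal concentrations, and all three agents would have to fall short to conceal a general response. That is the less likely explanation if the doses approach those that slow growth. It limits the conclusion to the exposures tested, and a known envelope stress reporter would be needed before making a broader claim.

The student should report about 1.1-fold for each treatment, with no detectable induction. The vgrG upstream fragment has substantial basal activity that these envelope stressors do not appreciably raise. A small effect remains possible, but a doubling would have been obvious. This argues against generic envelope damage being a sufficient transcriptional trigger, while leaving open more specific signals, other promoters in the cluster and post-translational control of firing.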